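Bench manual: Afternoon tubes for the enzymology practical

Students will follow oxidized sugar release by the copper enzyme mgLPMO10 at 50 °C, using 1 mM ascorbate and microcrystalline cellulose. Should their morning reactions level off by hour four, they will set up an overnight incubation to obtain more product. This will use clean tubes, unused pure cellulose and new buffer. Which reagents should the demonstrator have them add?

1. Treat these as new reactions. Enzyme alone is the right addition when mgLPMO10 first stalls at 50 °C in its original liquid, where reducing power remains. The afternoon tubes inherit nothing from the morning.
2. Suspend the cellulose at 10 g/L in 50 mM phosphate, pH 6.0, to provide substrate at a steady pH.
3. Supply 1 µM copper-loaded enzyme together with 1 mM ascorbate, since the enzyme needs a reductant and these tubes contain none.
4. Cap them against evaporation and leave them shaking at 50 °C until morning.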